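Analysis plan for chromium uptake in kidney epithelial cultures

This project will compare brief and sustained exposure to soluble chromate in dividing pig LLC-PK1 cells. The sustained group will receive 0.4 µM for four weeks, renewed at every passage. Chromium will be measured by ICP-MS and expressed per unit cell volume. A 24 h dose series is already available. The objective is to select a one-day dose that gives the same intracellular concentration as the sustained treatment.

A target extrapolated upward from day one could overload the acute group severalfold. Passaged A549 cells can plateau near one third of their 24 h concentration despite renewed dosing and reduced growth. Because that ratio is unverified in kidney cells, we will first measure the sustained burden weekly for at least two weeks, until it is stable. After background subtraction, we will scale an acute test dose by the ratio of sustained to acute burden. We will interpolate the final dose from a surrounding series at matched density, including doses below 0.4 µM.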